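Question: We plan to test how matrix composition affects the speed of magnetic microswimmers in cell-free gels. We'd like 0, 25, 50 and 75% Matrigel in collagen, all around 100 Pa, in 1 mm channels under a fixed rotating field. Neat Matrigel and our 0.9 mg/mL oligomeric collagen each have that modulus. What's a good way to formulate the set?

Best answer: You need a mechanical property to stay constant while two networks share one space. If either is diluted to make room for the other, its stiffness drops steeply, and the mixture needn't land at the average.

Simply pouring your two solutions together would leave half or a quarter of the collagen in the last two channels. Swimmers would meet less elastic resistance there, and you might put their altered speed down to surface chemistry.

Expect such blends to stay near 100 Pa at 25% Matrigel but be softer than either starting gel at 50–75%, probably because sparser, less connected fibrils outweigh any reinforcement. Start instead from collagen concentrated enough to finish at 0.9 mg/mL throughout. That could overshoot in stiffness, so run triplicate rheometry on each recipe (30 minutes at 37 °C, then 1 Hz and 1% strain), and compare speeds as stiffness-matched only where the moduli agree.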